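Dear colleague,

Filming airway cilia is meant to reveal whether a chemical harms them. Beat frequency and moving area look like two witnesses, yet both can stay high at doses that kill most of the tissue. Each is calculated from the same flickering pixels, which drifting debris may keep flickering.

Something similar happens when near-infrared light is used to follow oxygen in working muscle. Readings at two detector distances can match closely, but both light paths cross the overlying fat, so both probably understate the fall. In either case, a single fault can reach both measurements and leave their agreement intact. Now to your project.

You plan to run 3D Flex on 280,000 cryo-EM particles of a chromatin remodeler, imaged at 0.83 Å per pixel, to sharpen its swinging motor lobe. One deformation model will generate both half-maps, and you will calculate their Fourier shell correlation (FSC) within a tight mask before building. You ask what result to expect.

Your two witnesses also have something in common, and whatever it gets wrong can turn up in both and be counted as confirmation. The deformation model stands where the pixels and the fat stood: it may put matching noise into the halves. If that noise lies mostly in the solvent, your mask will cut away the evidence. So you may well see a better lobe and a clean curve whether or not the fine detail deserves your trust.

The trouble isn't inevitable, and the place to look is the unmasked FSC. Calculate it from unfiltered half-maps, do likewise for a conventional gold-standard focused refinement, and read both out to Nyquist. A high-frequency plateau or bump found only after 3D Flex suggests overfitted background noise. If you see one, note where it starts, and keep the flexible map for the lobe alone, filtered to its local resolution and well short of that onset. Fit a known structure with distance restraints, leave side chains uninterpreted, and refine the complete model against the focused map.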